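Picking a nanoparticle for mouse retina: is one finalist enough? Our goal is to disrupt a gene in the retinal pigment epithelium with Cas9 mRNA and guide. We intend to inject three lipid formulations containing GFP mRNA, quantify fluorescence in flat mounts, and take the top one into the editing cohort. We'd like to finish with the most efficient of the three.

Naming a winner from the flat mounts could eliminate your best editor, and a cohort with one formulation would never reveal it. Fluorescence and editing can rank particles in opposite orders in cultured neurons derived from human stem cells. That hasn't been established in animals, so the retina needs its own comparison.

Inject all three with identical Cas9 mRNA and guide at a matched RNA dose. Sequence the target tissue after the same interval and assess cell survival. Your finalist should be whichever edits most with acceptable survival.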